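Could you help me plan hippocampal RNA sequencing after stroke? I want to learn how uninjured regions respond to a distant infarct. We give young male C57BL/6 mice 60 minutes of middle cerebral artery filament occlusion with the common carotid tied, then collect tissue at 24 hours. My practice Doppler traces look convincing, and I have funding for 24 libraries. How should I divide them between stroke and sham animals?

Fix the surgery before allocating libraries, or you may sequence infarcted hippocampus. In many C57BL/6 mice, the posterior cerebral artery depends on carotid flow. Your tie can starve its territory and roughly double the lesion without your Doppler probe revealing it.

Keep the common carotid open, reduce collateral flow with a releasable pterygopalatine tie, and choose a 1.5 mm filament coating to avoid blocking the posterior artery. Because results vary between laboratories, first confirm histologically that your hippocampi are spared. Then split the libraries evenly, giving shams matching vessel preparation.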